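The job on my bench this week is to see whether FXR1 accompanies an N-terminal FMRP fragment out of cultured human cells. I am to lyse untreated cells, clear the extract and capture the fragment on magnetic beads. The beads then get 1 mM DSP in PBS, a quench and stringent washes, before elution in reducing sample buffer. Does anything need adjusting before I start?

The standard recipe uses 0.5–1 mM DSP, and its flaw appears when that goes onto intact cells: in a human cell line, most of this fragment then pellets during clearing and never reaches the antibody.

My DSP, though, goes on after capture. Extraction and clearing are already finished, so crosslinking cannot hinder the first or divert bait during the second. Whatever becomes linked to the fragment is on beads that I collect with a magnet. I will use 1 mM as written, quench, wash, elute and blot for FXR1.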